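QUMA-1, a dye for RNA G-quadruplexes (rG4s), is RNA-selective in human cells, but don't count on that in fixed *Plasmodium falciparum*. Parasites stain throughout, yet much of the signal looks nuclear and is DNase-sensitive, and it is only partly RNase-sensitive. Reading whole-parasite brightness as rG4s therefore overstates the RNA signal. The evidence is limited and qualitative, so there is no correction factor.

DNase sensitivity points to DNA, but why the dye responds to it is unknown. One possibility is that DNA quadruplexes, especially at telomeres, outshine sparse, dispersed rG4s. Another is that the preparation or dye concentration lets it bind ordinary DNA, which would not be peculiar to parasites. The same controls are needed either way:

1. Digest parallel fixed, permeabilised slides for 1 h at 37°C, one with DNase and one with RNase, and keep a third in buffer alone. Workable amounts are 0.12 U/µl DNase, and 5 U RNase A with 20 U RNase T1.
2. Wash three times for 5 min in PBS, adding 1 µM QUMA-1 and 2 µg/ml DAPI to the last wash, then rinse in RNase-free water. Use DAPI to locate nuclei and confirm DNA digestion.
3. Image matched parasite stages at identical settings.

If DNase removes much of the signal, total intensity is not a measure of RNA. Signal that RNase removes and DNase spares is candidate rG4 signal, though digestion doesn't prove its structure. If neither enzyme removes it, suspect background or failed digestion.

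Don't rely on switching to the antibody BG4. It also binds DNA quadruplexes, and is reported, without detail, not to reveal rG4s in these parasites.

Weak RNA staining doesn't mean that rG4s are absent. Sequencing for potassium-dependent reverse-transcriptase stalls (rG4-seq) finds hundreds of motifs in extracted parasite mRNA. QUMA-1 remains useful for testing such a sequence as a synthetic oligo or DNase-treated in vitro transcript. Compare intact and motif-disrupted versions in potassium and in lithium, looking for much brighter fluorescence that needs both the motif and potassium. Both methods show that RNA can fold, not that it is folded in parasites.

The DNase-sensitive staining occurs in saponin-released, air-dried, formaldehyde-fixed parasites of the 3D7 strain. Whether it extends to live parasites, other staining protocols or other species isn't established, so check the dye's selectivity in your own preparation, with nuclease controls on any fixed cells.

Attribute to RNA only the signal that is RNase-sensitive and DNase-resistant. Without those controls, report it as dye fluorescence and draw no conclusion about rG4 abundance.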